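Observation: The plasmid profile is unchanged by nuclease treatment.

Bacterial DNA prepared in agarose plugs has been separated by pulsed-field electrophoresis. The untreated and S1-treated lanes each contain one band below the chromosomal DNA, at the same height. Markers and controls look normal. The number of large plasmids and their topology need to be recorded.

Possible causes: The strain may carry one linear plasmid, or a circle that migrates untreated. It may also carry an additional, similarly sized circle that stays in the well until S1 opens it and then runs with the visible plasmid. Neither fresh S1 nor proof that the visible plasmid is linear excludes this last case.

Action: Work through these steps. Step 4 is the one that directly exposes a masked circle.

1. Load both lanes equally. A stronger or broader S1 band suggests overlap, but copy number and loading also affect intensity.
2. Sequence the genome. Investigate every contig that joins neither the chromosome nor a known plasmid, particularly those with replication genes. Depth alone will not resolve replicons.
3. Run PCR outward from the ends of each candidate circle, and sequence the junction.
4. Prepare one unique Southern probe per replicon and rule out cross-hybridization. Transfer both lanes with their wells. A retained circle appears in the well without S1 and in the band with it. Signal in both bands fits either a linear plasmid or a migrating circle. A negative result with another plasmid's replication gene does not exclude a divergent replicon.
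5. Use the assembly to choose a single cutter whose site is distant from any putative ends. A circle yields one full-length fragment. A linear plasmid yields two shorter fragments, of which a probe may show only one. An enzyme that cuts the chromosome but spares a retained circle should leave that circle's signal in the well.
6. Match every replicon to the gel. Linear plasmids can assemble short, so contigs of different lengths may still share a band.

Reporting: Give an exact count only from a validated assembly. With gels alone, record at least one plasmid of the observed size, possibly linear, and state that co-migration cannot be excluded.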